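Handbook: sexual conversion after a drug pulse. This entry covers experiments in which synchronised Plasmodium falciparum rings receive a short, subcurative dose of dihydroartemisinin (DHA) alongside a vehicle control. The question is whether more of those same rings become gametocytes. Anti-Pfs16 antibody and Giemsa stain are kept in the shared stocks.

1. After washout on day 0, add N-acetylglucosamine to stop asexual multiplication.
2. Record each arm's parasitaemia on day 1, before schizonts rupture, as its denominator.
3. On day 4, count only clearly D-shaped or elongated gametocytes per red cell by Giemsa, because shape demonstrates development.
4. Calculate percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Report gametocytaemia too.
5. Label any rise seen only with Pfs16 as unconfirmed. DHA can increase staining within this cycle without detectably adding gametocytes. Evidence for this is limited, so compare both readouts in your cultures.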